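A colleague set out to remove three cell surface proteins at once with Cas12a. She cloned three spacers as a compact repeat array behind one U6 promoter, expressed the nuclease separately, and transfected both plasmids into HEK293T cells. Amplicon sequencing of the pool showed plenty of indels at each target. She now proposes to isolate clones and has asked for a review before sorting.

The host is a human cell line, where compact Cas12a arrays work. Concern about this layout arises in stable rice transformation, where near-complete biallelic editing calls for a dedicated Pol II cassette plus hammerhead and HDV ribozymes around each crRNA. That gives her no reason to rebuild a mammalian construct. She should sort single cells and expand them as planned. Array performance varies between labs, and pooled indels do not establish any one cell's genotype, so she should sequence all three loci in each clone and confirm that the proteins are gone.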